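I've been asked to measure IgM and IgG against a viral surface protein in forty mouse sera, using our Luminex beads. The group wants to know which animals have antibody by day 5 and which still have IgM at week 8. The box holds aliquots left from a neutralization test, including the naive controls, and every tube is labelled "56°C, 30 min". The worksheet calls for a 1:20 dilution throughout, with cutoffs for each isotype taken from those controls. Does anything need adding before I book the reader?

The tube labels matter most here, because they tell me that these sera, negatives included, have already been heat-inactivated.

With day 5 and week 8 bleeds, I would otherwise worry about complement. In mouse bead assays it lowers the signal from unheated serum roughly two- to tenfold at 1:20, enough to turn weak IgM negative while strong samples stay positive. Diluting further recovers abundant IgG but leaves that IgM hidden. The remedy is a single heating at 56°C for 30 minutes, followed by testing at low dilution against negatives handled identically.

That is just what the box and worksheet give me. The naive sera had the same treatment, so their cutoffs will reflect the higher background that comes with heating. I have no reason to heat anything again.

The benefit differs between labs, and for a future batch of unheated sera I'd check ours by running weak bleeds and negatives both ways on one plate. These aliquots already have the recommended preparation, so I'll book the reader and follow the worksheet as written.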